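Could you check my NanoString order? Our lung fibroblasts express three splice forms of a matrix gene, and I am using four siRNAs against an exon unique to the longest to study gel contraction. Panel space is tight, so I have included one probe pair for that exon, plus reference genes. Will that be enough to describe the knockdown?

Add probes that distinguish both shorter forms. Even without the target exon, they will often shift reproducibly, up with some siRNAs and down with others, usually less than the longest form does. This happens in the cells, so direct counting does not avoid it. Run each siRNA separately in three independent transfections, and divide each form's normalized count by its non-targeting control value. Report all three levels and the target's ratio to each sibling. Expect skewed proportions, but let these runs establish how skewed, because the evidence supports no numerical range.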